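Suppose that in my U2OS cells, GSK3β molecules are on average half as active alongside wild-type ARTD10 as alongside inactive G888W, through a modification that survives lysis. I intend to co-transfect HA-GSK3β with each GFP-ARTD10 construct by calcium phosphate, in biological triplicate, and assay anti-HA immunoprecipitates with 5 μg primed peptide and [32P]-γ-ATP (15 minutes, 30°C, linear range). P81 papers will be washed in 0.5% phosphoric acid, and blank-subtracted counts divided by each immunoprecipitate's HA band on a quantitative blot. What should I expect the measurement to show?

The measured quantity is phosphate transferred per unit of immunoprecipitated HA-GSK3β. Because the modification survives lysis and the assay is linear, the counts should be proportional to the amount of kinase multiplied by its average activity. The twofold difference is already an average over molecules, so incomplete modification requires no further discount.

One concern is that wild-type ARTD10 could alter kinase expression or recovery, especially given the variability of calcium phosphate transfection. A twofold difference in amount could erase or double the effect in raw counts. However, each sample is divided by the HA signal from its own immunoprecipitate, which cancels that difference. For example, recovering 60% as much kinase at half the activity gives 30% of the counts, and 0.30 divided by 0.60 returns 0.50. Hiding the effect would require a systematic twofold error in the blot, which is unlikely within its quantitative range, provided the roughly 48 kDa band is distinguished from antibody heavy chain.

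A second possibility is dilution by kinase from cells that received no ARTD10. Calcium phosphate precipitates generally deliver both plasmids to the same cells, and anti-HA capture excludes endogenous kinase from untransfected cells, so this should be minor.

The expected result is that normalised activity with wild-type ARTD10 will be about 50% of that with G888W, with ordinary scatter among the triplicates. Raw counts may depart from that ratio, but the normalised values should report the lower specific activity.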